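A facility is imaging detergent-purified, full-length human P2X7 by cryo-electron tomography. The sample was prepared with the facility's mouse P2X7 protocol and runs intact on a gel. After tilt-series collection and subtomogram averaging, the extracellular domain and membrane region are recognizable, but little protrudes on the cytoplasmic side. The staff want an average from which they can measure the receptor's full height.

Most people would first collect more tomograms. However, averaged density is roughly f × d, where f is the fraction of particles with an ordered domain and d is its full density. Adding particles reduces noise without raising f.

For human P2X7, cytoplasmic density depends on cholesteryl hemisuccinate (CHS) supplied during extraction, whereas the remainder barely changes. The rodent level of 8 mM is insufficient. Therefore, extract fresh membranes in 40 mM dodecyl maltoside with about 17 mM CHS. The optimum is unknown, so estimate f for both preparations by 3D classification.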